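As little as 0.005% thimerosal, a vaccine preservative, can flatten the colour signal in an antibody test of potency. It rides onto the plate with the sample and possibly harms the detecting proteins, while a standard without preservative is spared.

Extracts of sheep nasal swabs can test negative for a mycoplasma by PCR when neat, yet positive when diluted. Something extracted alongside the target, possibly bulk DNA, blocks amplification. Both samples bring their own interference into the test.

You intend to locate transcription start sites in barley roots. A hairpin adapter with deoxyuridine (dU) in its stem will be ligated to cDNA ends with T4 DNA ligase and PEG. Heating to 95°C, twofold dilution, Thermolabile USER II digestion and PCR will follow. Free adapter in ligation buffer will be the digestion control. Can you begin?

Look for a sample that enters a reaction dirtier than its control does. Only the sample is then hindered, so the control passes while targets go undetected.

| Role | Earlier cases | Your plan |
|---|---|---|
| Passenger | Preservative, swab material | Probably ligation leftovers, unidentified |
| Affected step | Antibody detection, PCR | Hairpin opening |
| Error | Weak signal, missed carriers | Minor start sites missed |

Matching the control would expose the loss without repairing it, and your dilution is insufficient. Expect about 97% cleavage of free adapter but only about 10% of product in the heated ligation. Revise before starting:

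- Keep the dU in the stem, which is cleaved better than the loop.
- Purify the ligation on a silica column that holds short single strands, losing about 9%.
- Digest in 20 µL of fresh CutSmart with 2 units of USER II for 15 minutes at 37°C, expecting about 86% cleavage.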